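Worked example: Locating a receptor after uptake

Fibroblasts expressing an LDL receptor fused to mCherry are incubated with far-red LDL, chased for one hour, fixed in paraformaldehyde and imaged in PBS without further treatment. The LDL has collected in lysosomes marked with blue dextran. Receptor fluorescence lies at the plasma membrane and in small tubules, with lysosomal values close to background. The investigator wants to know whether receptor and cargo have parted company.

The images support separation. An apparently empty lysosome is suspect when the reporter is acid-sensitive: EGFP can remain invisible there despite fixation and neutral storage, and calls for permeabilization at neutral pH before interpretation. This receptor, however, carries mCherry, which remains readily visible at lysosomal pH, so a detergent step should change little.

Proceed with ordinary colocalization analysis. Outline the dextran-positive compartments, subtract background, and measure receptor and LDL within those outlines. Report that LDL reached lysosomes while receptor was not detected there in unpermeabilized cells, a distribution consistent with recycling.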